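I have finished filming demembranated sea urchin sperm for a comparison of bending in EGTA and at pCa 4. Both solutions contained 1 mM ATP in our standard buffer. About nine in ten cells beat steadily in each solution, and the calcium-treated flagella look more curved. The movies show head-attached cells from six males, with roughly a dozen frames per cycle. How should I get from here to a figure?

You can analyze these movies as they are. ATP needs revisiting when calcium samples reactivate poorly or stop while the EGTA controls keep moving, as can happen in zebrafish well below millimolar levels. Nearly all of your cells beat at your highest calcium concentration, so 1 mM suits this species in this buffer.

Choose cells whose flagella are free of the glass and in focus, applying the same criteria to both groups. Trace at least five frames spanning one beat. For each flagellum, pool the tangent angles θ and fit θ(s) = κs + b, where s is distance along the flagellum. The magnitude of κ is your measure of asymmetry. Check that the residuals swing evenly around zero, and consider fitting regions separately if they are skewed.

Average |κ| within each male and condition, then plot the six pairs and compare them as paired observations. Put the fraction beating and the frequency beside that panel, and state in the legend that the values describe reactivated flagella.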